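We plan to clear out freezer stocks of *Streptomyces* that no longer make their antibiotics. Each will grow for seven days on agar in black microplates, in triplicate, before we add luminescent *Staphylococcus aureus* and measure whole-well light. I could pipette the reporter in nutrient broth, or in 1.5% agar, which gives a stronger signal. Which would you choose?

Your options differ in what the active substance must pass through. A solid matrix can keep it from the most distant targets, so that its effect is underestimated. People mapping chromosome contacts meet this when DNA in thick tissue sections escapes digestion, possibly because the enzyme diffuses poorly through fixed material.

The overlay would be your thick section. Reporter cells directly above a good producer can die while those against the wall shine on, probably because hydrophobic antibiotics spread poorly in agar. Your reader adds that rim to the total, and you could throw away a perfectly productive stock.

Choose broth, even though it gives roughly tenfold less light. Adjust the reporter to 5 × 10^7 CFU/mL, dilute it 1:100, and add 100 µL per well. Keep the plates humid at 30°C and read at 24 hours, then at 48 for slow strains. A stock that has stopped producing may still dim the reporter through competition, so score production only at background, within four standard deviations above the blank mean. Weak producers can miss that cutoff even in broth, so confirm loss of production by another method before discarding any stock.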